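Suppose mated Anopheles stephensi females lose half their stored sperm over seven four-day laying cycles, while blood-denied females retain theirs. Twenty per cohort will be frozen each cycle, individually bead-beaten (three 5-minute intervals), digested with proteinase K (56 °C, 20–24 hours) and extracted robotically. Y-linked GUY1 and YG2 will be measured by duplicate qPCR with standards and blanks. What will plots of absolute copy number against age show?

I'll start with what the qPCR counts, which is amplifiable Y-linked DNA in the extract. In a mated female, that comes from the roughly half of her stored sperm that carry a Y. Her own tissues and unlaid eggs shouldn't contribute, since fertilization happens at laying. With no sperm, I'd expect no amplification or only sporadic late signals. If sperm were present but never depleted, I'd expect two flat lines.

What worries me about absolute counts is that they also depend on DNA recovery. Sperm are tightly packaged inside a tough spermatheca, but fifteen minutes of bead-beating and nearly a day in proteinase K make a thorough lysis, and robotic extraction should be consistent. Losing a constant fraction would lower both curves without changing their shapes. To mimic or cancel the expected decline, recovery would have to change about twofold with age, specifically in the laying cohort. Random tube-to-tube differences are much more likely, and these add scatter.

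I also wonder about blood or eggs, which could inhibit PCR or add competing DNA in that cohort alone. But purification removes most inhibitors, and females collected after laying have largely cleared both. Any remaining effect should be a small offset at each cycle, with little reason to grow steadily.

The whole decline amounts to only about one PCR cycle. If females vary by roughly 40–50% in sperm load and recovery combined, twenty per group gives a standard error near 10%, enough to resolve a halving across the series.

I therefore expect GUY1 and YG2 to fall together in egg-layers, reaching about half their starting copy number by day 28, an average loss of roughly 9–10% per laying cycle. The blood-denied plots should stay approximately flat. Individual values and neighbouring time points will overlap considerably, but the cohort trends should clearly diverge.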